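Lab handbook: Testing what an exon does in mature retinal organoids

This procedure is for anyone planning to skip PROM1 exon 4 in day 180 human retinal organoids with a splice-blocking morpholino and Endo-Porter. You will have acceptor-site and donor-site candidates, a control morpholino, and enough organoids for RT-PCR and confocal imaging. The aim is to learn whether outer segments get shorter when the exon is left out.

1. Screen both candidates briefly against the control at 25 to 250 µM to find an active one. Use these concentrations only for screening, since toxicity climbs from 25 µM.
2. Give the chosen oligo at 10 µM with 6 µM Endo-Porter, weekly for four weeks. Skipping accumulates slowly, so a harvest within days could make you drop a good oligo or overdose it.
3. Keep every dose. Skipping also rises after a single application, but this might depend on oligo remaining in the medium.
4. Treat age-matched organoids with control morpholino to account for delivery and maturation.
5. Follow lactate dehydrogenase release against untreated organoids, because tolerance of repeated dosing at this age is uncertain.
6. Run RT-PCR and measure outer segments at week 4, when shortening becomes clear. Expect roughly half of transcripts to skip.

Success is not guaranteed. The evidence covers one prescreened oligo against this exon in one stem cell line. Use this schedule as your default, and make the call on your oligo at week 4.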